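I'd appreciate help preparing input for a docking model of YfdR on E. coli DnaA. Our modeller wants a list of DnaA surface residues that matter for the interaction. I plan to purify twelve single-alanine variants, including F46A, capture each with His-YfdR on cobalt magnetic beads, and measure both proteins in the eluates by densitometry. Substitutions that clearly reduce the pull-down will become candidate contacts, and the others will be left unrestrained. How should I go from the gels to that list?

Base the list on DnaA recovered from a constant input of YfdR. The step most likely to distort it is the familiar one of dividing by the bait band. Wild-type DnaA increases the YfdR retained on cobalt beads, and the weak binder F46A does not. Their ratios therefore sit closer together than their prey recoveries do. If another substitution acts similarly, a moderate defect could slip past your cutoff and cost the model a restraint.

1. Dispense 10 pmol of His-YfdR per reaction from one master mix, using equal amounts of beads. Add 20 pmol of the DnaA variant. Include wild type, F46A and YfdR by itself in every batch.

2. Prepare a blank for every variant, containing the same DnaA dose and beads but no YfdR. DnaA binds the beads slightly, and a surface substitution could alter that background.

3. Bind on ice with 20 mM imidazole and wash with 50 mM. Elute in equal volumes and load equal fractions.

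4. Put known amounts of DnaA and YfdR on each gel, and read the samples within the linear part of those curves.

5. Subtract each blank from its matching DnaA value. Divide this net amount by the net wild-type amount from the same batch.

6. Repeat in three independent pull-downs, so that you can judge handling scatter from the repeats.

7. Tabulate relative DnaA recovery and its spread, with recovered YfdR in a separate column that plays no part in the score.

Tell the modeller that these are recoveries and should not be converted into binding energies. It has yet to be settled whether the net amount or the per-bait ratio follows affinity more faithfully.

For your list, a reproducible loss is enough. Submit as candidate contacts the positions where a properly folded variant gives net DnaA consistently below the wild-type range.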